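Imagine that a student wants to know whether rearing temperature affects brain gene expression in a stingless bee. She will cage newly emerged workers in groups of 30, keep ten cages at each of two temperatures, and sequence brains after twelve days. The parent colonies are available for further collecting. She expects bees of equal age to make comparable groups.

**1. What reason is there to question her expectation?**

In honeybees, caged workers of one age split into nurse-like and forager-like states by day 8, without light or foraging experience. Roughly ten times as many genes are differentially expressed in the brain between states as between gut microbiota treatments. Cages also vary in their forager-like share beyond what chance predicts, so an imbalance can resemble a treatment effect or cancel one. This is known for laboratory honeybees aged 8–15 days in groups of about 20–100. Her species may behave differently, so she should check it directly.

**2. How would she carry out that check?**

She should take twelve-day-old bees at random across her cages, along with nurses and returning pollen foragers from the parent colonies. For each, she records body and gut weights, has the hypopharyngeal glands scored blind, and stores the brain and carcass at −80°C with matching labels.

Next she immerses the gutted thorax and abdomen in hexane for ten minutes, brings the extract down to about 100 µL, and measures cuticular hydrocarbons by gas chromatography–mass spectrometry. She expresses peaks as fractions of each bee's total area and clusters all bees using Euclidean distances and Ward's criterion. If colony nurses and foragers form separate groups and caged bees divide between them, her samples mix states. Weights and glands serve as corroboration. In honeybees, forager-like workers are lighter on average and have more degenerated glands.

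**3. What should she do with the answer?**

If the caged bees all group with one reference, she can proceed with her comparison across replicated cages. If they divide, the first remedy to try is classifying bees before selecting brains, then evening out the states between temperatures. Its value hasn't been demonstrated, it consumes more bees, and it removes some real effect if temperature changes state. She should compare state proportions at the two temperatures and sequence one small balanced set before scaling up.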